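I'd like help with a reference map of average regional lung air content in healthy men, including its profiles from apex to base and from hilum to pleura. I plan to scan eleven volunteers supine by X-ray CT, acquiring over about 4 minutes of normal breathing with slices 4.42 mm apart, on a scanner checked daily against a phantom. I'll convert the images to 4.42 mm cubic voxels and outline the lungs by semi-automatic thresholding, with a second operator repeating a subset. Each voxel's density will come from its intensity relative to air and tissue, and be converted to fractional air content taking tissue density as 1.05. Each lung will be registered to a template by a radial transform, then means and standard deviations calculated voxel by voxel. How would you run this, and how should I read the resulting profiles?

CT measures the average X-ray attenuation within a voxel. Fractional air content, calculated as one minus density divided by 1.05, therefore falls whenever anything dense shares that voxel, whether alveolar wall, blood, chest wall or diaphragm. Daily phantom checks secure the scale and a second operator tests the outlining, but neither separates these contributions.

Consider a lung containing a uniform 75% air. A boundary voxel containing one fifth chest wall would read about 60% and could still pass the threshold. At 4.42 mm, the outermost voxel layer holds roughly a fifth of the lung's volume, and tidal diaphragm movement of roughly 1–2 cm blurs or displaces several layers at the base. This uniform lung would thus appear to lose air towards the pleura, apex and base, by as much as or more than the likely real differences. Radial registration aligns those boundaries across volunteers, so averaging preserves the artefact, while variable breathing inflates the local standard deviations.

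Blood and posture also shape the profiles. Large vessels lower air content near the hilum, which is real anatomy but does not imply poorly inflated alveoli. Lying supine makes the posterior lung denser, and this can enter the apex-to-base profile because the lower lobes extend posteriorly.

The study should retain the finest native images and compare profiles after eroding the masks by one and two voxels, with a wider margin at the diaphragm. Passing a uniform synthetic lung through the same blur, thresholding and registration will show the profile produced by the method alone, and a breath-hold scan at mid-tidal volume in a subset would help isolate motion. The interior can then serve as a reference for supine tidal breathing, reported alongside the front-to-back gradient. Expect air content to rise away from the hilum and then drop at the edge. That final drop, including those at the apex and base, will be largely artefactual and should be masked or flagged.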